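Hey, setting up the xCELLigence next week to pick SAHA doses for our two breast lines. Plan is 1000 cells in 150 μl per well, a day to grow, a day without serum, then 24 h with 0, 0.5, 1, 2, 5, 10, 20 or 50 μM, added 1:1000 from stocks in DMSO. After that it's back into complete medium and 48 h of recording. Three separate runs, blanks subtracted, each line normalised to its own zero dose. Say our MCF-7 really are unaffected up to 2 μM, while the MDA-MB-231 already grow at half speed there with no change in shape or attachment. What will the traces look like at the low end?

Let's start with what the electrodes see. Cell index reflects cell number, spreading and attachment, and since we're taking shape and attachment as unchanged, it should follow number reasonably well. Starting from 1000 cells, we'll have a modest early signal but should have room to grow throughout the recording.

We should ask whether DMSO could slow the cells on its own. Adding each stock at 1:1000 gives 0.1% at every dose, which both lines generally tolerate well for a day. Appreciable growth effects usually need something nearer 0.5–1%, and we remove the solvent before recording. With the same 0.1% in our zero-dose wells, any small effect is also in the reference, so it won't create a dose response.

Then we have serum withdrawal and the medium changes. The two lines may restart at different rates, and fresh medium will briefly disturb the impedance, but each line's control goes through the same steps. Washout also removes a reversible inhibitor, so the slowed cells may pick up speed later. That could narrow the difference in growth rates, but it wouldn't promptly restore the divisions already missed.

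So we should see the MCF-7 traces at 0.5, 1 and 2 μM lying on their zero-dose trace, with normalised values near 1. The MDA-MB-231 trace at 2 μM should still rise, but clearly more slowly than its control, with 0.5 and 1 μM probably in between. As a rough illustration, if controls quadruple in 48 hours and half speed persists, treated cells double and finish at about half the control signal, or somewhat lower if they already fell behind during exposure. The plan should show the difference between the lines as it stands.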